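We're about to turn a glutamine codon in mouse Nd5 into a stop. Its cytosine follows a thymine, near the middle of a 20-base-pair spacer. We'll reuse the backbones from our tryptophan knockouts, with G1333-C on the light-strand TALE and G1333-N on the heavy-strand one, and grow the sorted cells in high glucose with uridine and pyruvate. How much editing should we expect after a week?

Losing respiration-deficient cells is the usual fear, but your medium is made to support them.

I'd look instead at carrying a split enzyme's layout over to a new kind of target. Which half sits on which side biases the strand that gets edited, probably by setting the enzyme's approach to the DNA. A layout that served one strand can serve the other badly.

Glutamine stops are made on the coding strand, which for Nd5 is the light strand, whereas your backbones suit heavy-strand cytosines. Expect less editing than the site can give, though I can't say how much less. You might discard good TALEs.

Put the C-terminal half on the TALE recognizing the strand opposite the cytosine: G1333-C on the heavy-strand TALE, and G1333-N on the light-strand TALE. Light-strand evidence is limited, so run your original alongside. Selected pairs can give 40–70% in one round. If off-target editing across the mitochondrial genome is high, adding a 3′ hammerhead ribozyme and T2A linkage can bring it to background, but recheck the stop afterwards.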